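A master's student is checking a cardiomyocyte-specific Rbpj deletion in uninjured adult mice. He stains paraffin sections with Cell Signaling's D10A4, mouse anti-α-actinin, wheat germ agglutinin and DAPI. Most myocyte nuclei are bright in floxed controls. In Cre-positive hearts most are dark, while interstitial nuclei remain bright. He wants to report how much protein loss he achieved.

**1. When can dark nuclei falsely suggest deletion?**

This happens when resting heart is stained with T6709, which follows Notch activation rather than total RBPJ. Reports differ across labs, so check any clone on your own controls.

**2. Does that concern apply here?**

It does not. D10A4 detects total RBPJ, and both his controls and his interstitial cells stain. The dark myocyte nuclei indicate protein loss.

**3. What should he do next?**

He should count myocyte nuclei on the existing slides and report 1 − (knockout positive fraction ÷ control positive fraction).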